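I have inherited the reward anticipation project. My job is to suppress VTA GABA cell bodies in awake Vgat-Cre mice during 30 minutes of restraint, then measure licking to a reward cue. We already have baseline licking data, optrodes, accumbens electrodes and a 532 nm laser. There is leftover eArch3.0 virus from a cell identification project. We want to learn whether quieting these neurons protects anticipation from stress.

The leftover virus is tempting, but identifying cells only required it to work for a second. Under steady light, eArch3.0 can start losing its hold on these neurons within a minute. If licking stayed impaired, I could not tell whether the neurons were irrelevant or had simply resumed firing.

I will order Cre-dependent AAV5-eNpHR3.0, allow at least four weeks after injection, and start at about 10 mW. That should cover half an hour, although the evidence is modest and reports from other groups conflict. I need my own full-length recording.

For each bin, I will divide illuminated firing by unilluminated firing and multiply by 100. Both must come from restrained mice, or I will confuse stress with light. I need bins of seconds for the first minute, then of minutes. I want them below 100% on Bonferroni-corrected one-sample tests, with no upward drift.

Reduced accumbens 2–7 Hz power during restraint would offer supporting evidence. Because the licking test follows light offset, I must also keep recording to catch any rebound.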